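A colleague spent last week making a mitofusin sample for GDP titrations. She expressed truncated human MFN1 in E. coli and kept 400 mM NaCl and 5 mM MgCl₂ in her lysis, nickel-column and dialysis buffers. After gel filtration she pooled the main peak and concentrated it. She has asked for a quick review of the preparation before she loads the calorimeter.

The construct is MFN1, and that settles the buffer question. It is truncated MFN2 that comes through these conditions carrying host nucleotide and mostly dimeric, because it releases GDP roughly ten times more slowly and its dimers outlast hydrolysis. Emptying that paralog calls for 1 M NaCl through lysis and Ni-NTA, 800 mM in dialysis, and no magnesium before gel filtration. MFN1 lets go of nucleotide readily enough in ordinary buffers, so she has no reason to repurify. She should match the GDP solution to her sample buffer and titrate as planned.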